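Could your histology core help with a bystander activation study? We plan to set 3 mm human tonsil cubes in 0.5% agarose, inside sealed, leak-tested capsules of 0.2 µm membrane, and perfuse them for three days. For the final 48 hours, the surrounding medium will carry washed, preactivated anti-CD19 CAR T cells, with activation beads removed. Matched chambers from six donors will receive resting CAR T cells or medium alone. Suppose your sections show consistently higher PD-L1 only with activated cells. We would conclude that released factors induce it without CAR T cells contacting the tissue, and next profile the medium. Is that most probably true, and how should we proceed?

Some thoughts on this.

Could the CAR T cells reach the tissue? T cells can squeeze through pores a few micrometres wide, but their nuclei cannot pass 0.2 µm. The capsules are sealed and leak-tested. Soft agarose alone would not reassure me, but the membrane does.

Could the tonsil close the gap from its side? Lymphocytes leave cut tonsil during culture, and some B cells may reach the inner membrane over three days. They cannot cross it either. Might thin processes meet through the pores? I cannot exclude rare contacts, but they seem a poor explanation for consistent staining within embedded cubes. Nor would I expect tissue enzymes to digest an ordinary synthetic membrane.

Could the tissue raise PD-L1 by itself? Yes, because cutting injures it and a 3 mm cube can become hypoxic. Tonsil crypt epithelium and macrophages also express it at baseline. But the donor-matched controls share those features. Activated cells consume more oxygen and glucose, though perfusion should limit that difference. Washing and bead removal make carryover of the stimulus a small concern.

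Is there a plausible released signal? Recently activated T cells can keep secreting interferon gamma and TNF after washing. Both should pass through the membrane and agarose. Interferon gamma strongly induces PD-L1, and 48 hours is enough. The tonsil may amplify that signal with its own cytokines, and small vesicles may cross too. Both routes still fit your conclusion, which does not claim a particular molecule or a CAR-specific effect.

I therefore think your reading is most probably true. Released factors would be inducing PD-L1 without CAR T cells contacting the tissue. Proceed as planned, with matched sections stained together and compared within each donor. Then profile the medium, with interferon gamma as the leading candidate.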